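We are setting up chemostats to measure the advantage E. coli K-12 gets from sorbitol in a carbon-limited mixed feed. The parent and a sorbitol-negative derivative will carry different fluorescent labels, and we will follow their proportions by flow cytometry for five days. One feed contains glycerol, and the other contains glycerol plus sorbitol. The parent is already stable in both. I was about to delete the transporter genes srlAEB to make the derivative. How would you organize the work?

Knocking out the transporter is the customary way to make a non-user, but it leaves the catabolic enzymes available to any other phosphotransferase system that accepts the substrate. Your derivative might keep consuming sorbitol, and the cytometer would then record only part of the pathway's value, however precisely it counted.

Map the pathway and remove the earliest dedicated enzyme that lacks a plausible backup. Your candidate is srlD, encoding sorbitol-6-phosphate dehydrogenase. Search your strain's genome for equivalents, then delete it in frame. I can't say how large a bypass would be in your vessels, and the evidence behind this rule is slim, so validate the strain as follows.

1. Inoculate washed cells into medium containing only sorbitol as carbon. Run parent and carbon-free controls, and keep reading for about 72 hours to catch late growth.
2. Grow each strain separately in broth with and without sorbitol, and divide the area under the first curve by that under the second. Judged against replicates, a mutant value around one supports a clean block. A higher value, particularly with falling pH, points to continued use. A lower value means sorbitol inhibits it, possibly through trapped sugar phosphate, which would overstate the nutritional advantage.
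3. If it is inhibited, try a dilution series to find a concentration that feeds the parent and leaves the mutant unaffected. Check this in a mutant-only vessel too, since chemostat exposure differs from batch exposure.
4. Verify normal growth on glucose, and restore sorbitol growth with a copy of srlD.
5. Run both feeds, keeping glycerol in each so the mutant has food. Divide the final mutant-to-parent count ratio by the initial ratio. The glycerol-only result should be close to one.

If no useful concentration avoids inhibition, describe the mutant's decline as the joint result of losing a nutrient and being sensitive to it. Keep the srlAEB design for questions about uptake itself.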